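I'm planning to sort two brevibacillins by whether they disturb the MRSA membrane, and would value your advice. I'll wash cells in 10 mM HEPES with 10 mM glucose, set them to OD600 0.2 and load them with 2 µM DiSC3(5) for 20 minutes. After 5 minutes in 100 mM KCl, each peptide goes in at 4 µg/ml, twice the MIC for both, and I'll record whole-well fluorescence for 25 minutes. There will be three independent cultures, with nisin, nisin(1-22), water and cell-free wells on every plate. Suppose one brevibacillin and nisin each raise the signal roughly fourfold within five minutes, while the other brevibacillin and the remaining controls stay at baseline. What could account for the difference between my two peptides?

Let's start with what the dye reports. DiSC3(5) accumulates in polarized cells and quenches itself, so when the potential collapses, it escapes and we see more light. Nisin's fourfold rise tells us that the cells were still polarized after the KCl step. Nisin(1-22), which binds lipid II without forming pores, shows that binding this target need not produce a signal, and the flat cell-free wells argue against a direct peptide effect on the dye.

Could we be watching cells burst? That would release dye too, and whole-well fluorescence cannot distinguish it from leakage. However, a large share of the cells would have to break open within five minutes. Staphylococci have thick walls, and autolysis usually takes tens of minutes or longer, especially in cells that are not growing. Ion leakage fits the timing much better, and even lysis this fast would still put that peptide in the group that disturbs the membrane.

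Could the quiet peptide simply be underdosed? We have more cells here than in an MIC test, so binding could lower the free concentration. But both related peptides face the same cell density at the same multiple of their MIC, and one responds as strongly as nisin while the other does nothing for 25 minutes. Depletion alone is an unlikely explanation, although we should keep the conclusion to this dose.

The likeliest explanation is therefore a real difference in membrane activity. One brevibacillin rapidly depolarizes MRSA, most plausibly by inserting into the bilayer and letting ions through, while the other does not detectably do so at 4 µg/ml. Differences in hydrophobicity, lipid tail or charge placement could account for that. The quiet peptide probably inhibits growth another way, with lipid II binding a reasonable candidate that this assay does not establish. We can sort them as you planned.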